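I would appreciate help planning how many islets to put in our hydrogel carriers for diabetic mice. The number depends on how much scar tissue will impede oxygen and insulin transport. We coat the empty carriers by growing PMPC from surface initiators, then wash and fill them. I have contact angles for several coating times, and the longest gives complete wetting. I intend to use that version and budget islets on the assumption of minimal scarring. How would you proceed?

Ranking coatings by wettability is common, but it cannot tell you the transport barrier. A fully wetting PMPC layer may be micrometres thick and rough, and can attract a capsule several times thicker than bare gel does. Your islets could then starve, whatever number you load.

1. Fix chain length first. Add 50 mM 2-hydroxyethyl 2-bromoisobutyrate as sacrificial initiator to 500 mM monomer. Repeat units per chain approximately equal conversion times the ratio of monomer to free initiator, so you will approach ten.
2. Verify the graft through surface phosphorus, since the contact angle should scarcely change. Wash well and measure residual copper before adding cells.
3. Profile coated and bare carriers with the same optical settings. Require no added roughness, and use more free initiator if it rises severalfold.
4. Implant empty coated and bare carriers at your intended site, and measure capsule frequency, thickness, and collagen. Short brushes can prevent encapsulation, but support covers only one mouse strain, site, and duration.
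5. Put the measured thickness into your transport calculation, and set the islet number from that.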